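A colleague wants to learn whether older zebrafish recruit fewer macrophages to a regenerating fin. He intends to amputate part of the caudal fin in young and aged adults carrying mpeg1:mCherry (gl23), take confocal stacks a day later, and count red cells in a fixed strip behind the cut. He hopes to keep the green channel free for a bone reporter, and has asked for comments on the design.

The natural first move is to call every red cell a macrophage. In larvae, that gives an overestimate: this line also labels some neutrophils, which account for around a seventh of labeled cells at six-hour tail wounds when mpx:GFP (i114) is present. Adult fins a day after amputation may differ, so he should measure the overlap there before committing the green channel.

He should injure young and aged fish carrying both immune reporters and image them at his intended time, using single-transgenic fish for thresholds and bleed-through. Going through each slice, he should tally cells with both colors throughout one outline as D, and red cells with no green or only green inclusions as R. Timelapse should confirm that D cells are rounder, faster and less meandering than R cells before he calls them neutrophils. D/R then gives the proportional excess in a red count.

He should keep the neutrophil reporter unless that excess proves negligible, at both ages, beside the age difference he hopes to detect.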